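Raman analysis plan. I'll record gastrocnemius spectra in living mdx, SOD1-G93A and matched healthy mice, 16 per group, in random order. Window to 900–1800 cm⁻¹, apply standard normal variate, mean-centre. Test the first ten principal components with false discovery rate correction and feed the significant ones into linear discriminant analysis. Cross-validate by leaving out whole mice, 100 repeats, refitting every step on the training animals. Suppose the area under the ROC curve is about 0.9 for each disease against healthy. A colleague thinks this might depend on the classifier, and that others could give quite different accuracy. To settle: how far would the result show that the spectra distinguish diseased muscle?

An area under the curve of about 0.9 means that a randomly chosen diseased example scores higher than a healthy one about nine times in ten. That is good discrimination. Whole mice are held out and every step, including component selection, is refitted on the training animals, so the score reflects performance on unseen mice. Random recording order also guards against instrument drift tracking the groups.

Could the choice of classifier undo this? It would matter if I had tried many algorithms and reported the best, or if information from the test animals had leaked into training. Neither applies to this single, prespecified pipeline. A classifier cannot reliably predict held-out labels unless the spectra carry information about them. Another algorithm might do worse by overfitting 32 animals, or better by capturing nonlinear structure, but neither outcome would remove the separation that the linear model found. With 16 mice per group, the estimate is uncertain by roughly 0.1, and the 100 repeats do not add independent animals, but it still sits well above the chance value of 0.5.

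The obvious reading holds. The result would show that the spectra distinguish both mdx and SOD1-G93A muscle from matched healthy muscle in living mice, with an area of about 0.9 for this pipeline. No comparison of classifiers is needed to support that conclusion.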